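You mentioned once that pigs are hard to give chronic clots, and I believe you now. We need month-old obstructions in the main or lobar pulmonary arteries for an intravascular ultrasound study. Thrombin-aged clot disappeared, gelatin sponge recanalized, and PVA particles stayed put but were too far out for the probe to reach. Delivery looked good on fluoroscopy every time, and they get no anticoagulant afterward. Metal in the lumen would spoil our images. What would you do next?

I'd try long silk strands, which form lasting, fibrin-coated plugs in the main and lobar arteries. You need something that both survives lysis and is large enough to lodge proximally, and none of your materials did both. This isn't a standardized model, so pilot it in two pigs, ideally 25–30 kg.

1. Measure a caudal lobar artery by ultrasound, choosing a tapering segment your probe reaches easily.
2. Cut sterile size 0 silk into 15 cm strands, since short pieces lodge too far out. Image a tangle in saline first, because dense suture also casts shadows.
3. Flush strands in singly with a 10 mL saline syringe through a long 6 French sheath, on one side only, allowing 15–30.
4. Stop at occlusion, or sooner if mean pulmonary pressure exceeds 40 mmHg, cardiac output falls or mean systemic pressure drops below 60. Save an angiogram and pullback, since the plug will be radiolucent.
5. Reimage at two and four weeks, then check histology, because silk provokes foreign-body inflammation and doesn't fully mimic organized thrombus.

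If that fails, use cyanoacrylate mixed about 1:1 with Lipiodol, through a catheter flushed with 5% dextrose. It lasts, but it won't look like thrombus and may block probe passage. Avoid Onyx, which contains tantalum.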